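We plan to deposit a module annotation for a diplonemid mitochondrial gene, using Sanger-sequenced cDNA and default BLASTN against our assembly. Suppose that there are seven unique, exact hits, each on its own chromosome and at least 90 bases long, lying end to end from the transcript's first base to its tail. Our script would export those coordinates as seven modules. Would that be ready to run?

You are defining pieces through one kind of signal, which can go missing when the thing itself merely changes form. Peptide β-sheets, for example, sometimes lack their standard X-ray reflection, possibly through unusual packing, and are wrongly pronounced absent. The equivalent in diplonemids is a module end so densely altered by A-to-I and C-to-U editing that the alignment breaks off, and the stranded bases suggest a mini-module.

That error requires some transcript sequence to be left over. Your hits would account for every base before the tail, and each is far too long to be a chance match. Ordinary alignment is reliable when the sequences agree like this.

So yes, run the script. Export the seven modules with their genomic coordinates and strands, number them in transcript order, and deposit the annotation.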